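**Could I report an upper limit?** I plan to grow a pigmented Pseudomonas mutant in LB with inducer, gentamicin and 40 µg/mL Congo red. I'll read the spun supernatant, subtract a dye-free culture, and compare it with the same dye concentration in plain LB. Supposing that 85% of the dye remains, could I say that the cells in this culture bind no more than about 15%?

**Best answer**

Pigment could masquerade as leftover dye, but your subtraction covers that.

You are attributing a total to one contributor, which exaggerates it whenever others share in the total. Weighing a mixed histone powder as though it were all histone H3 overstates the H3 dose in this way. Here, gentamicin can precipitate Congo red and inflate apparent binding, so anyone measuring amounts or comparing strains should confine it to the overnights.

You, though, are claiming only a ceiling. Your reference in plain LB represents the full dye supply, and bound and precipitated dye together would make up the missing 15%. Any precipitation just puts binding further below that limit. Run it as planned, and report "at most about 15% bound under these conditions".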